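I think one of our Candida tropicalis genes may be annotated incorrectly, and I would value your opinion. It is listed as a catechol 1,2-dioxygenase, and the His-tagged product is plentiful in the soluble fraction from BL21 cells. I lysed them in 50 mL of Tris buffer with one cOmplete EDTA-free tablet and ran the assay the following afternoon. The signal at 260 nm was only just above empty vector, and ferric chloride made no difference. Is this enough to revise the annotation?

No, the result should go into your records as "inconclusive, inhibitor interference suspected." The tablet is the main concern. That formulation can cut the activity of a yeast catechol 1,2-dioxygenase to less than a tenth, and the overnight wait could have halved the remainder. A functional gene could therefore give exactly what you saw. The failure of added iron tells you little while the cocktail is present.

1. Harvest a new culture and split the pellet before lysis. Keep both portions cold, near pH 7.5 and free of EDTA, and put cocktail in only one. Prepare empty-vector extracts to match. Do not try to rescue the existing lysate by desalting, because the effect may not be reversible.
2. Go directly to the spectrophotometer without freezing anything. Monitor 260 nm at 20-25°C in 50 mM Tris-HCl, pH 7.5, containing about 0.5 mM catechol.
3. Include an enzyme known to work. If it comes from another species, its success verifies the assay but cannot show that your lysis buffer is harmless.
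4. Remove the empty-vector background from each slope. Activity in U/mL is then (net absorbance change per minute × reaction volume) / (16.8 × path length in cm × lysate volume).
5. Spike some untreated lysate with cocktail at one tablet per 50 mL. Match your earlier exposure time, and hold an unspiked portion beside it so that aging is not mistaken for inhibition.
6. Score the gene as functional, with interference confirmed, if leaving out the cocktail uncovers activity and spiking lowers it. Then retest anything else you have rejected under this protocol.

If a gel shows proteolysis, screen inhibitors individually or move promptly to metal-affinity purification, followed by desalting and storage at 4°C.

The responsible ingredient is unknown, and sensitivity has not been established across yeasts. Should your fresh, untreated lysate also fail, look into iron loading, the tag and substrate range before changing the annotation.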